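Seeing dairy lactoferrin inhibit yeast strongly, a hurried reader might assign that potency to the milk protein itself and expect it from any brand. Yet pure, intact lactoferrin can be much weaker, probably because it lacks the powder's active fragments. More generally, an effect observed with one product may belong to its minor constituents.

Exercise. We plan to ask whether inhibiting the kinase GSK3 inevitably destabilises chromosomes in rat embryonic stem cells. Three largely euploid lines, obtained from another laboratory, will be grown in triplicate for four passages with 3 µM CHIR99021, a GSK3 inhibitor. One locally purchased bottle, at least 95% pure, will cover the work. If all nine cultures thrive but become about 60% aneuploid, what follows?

Solution. Nine cultures sample only one preparation, so anything peculiar to it recurs in all nine. The bottle corresponds to the dairy powder, and its unspecified few percent possibly to the fragments. Calling the damage inevitable would turn an observation about one product into a claim about the compound and its target.

CHIR99021 products of comparable stated purity can differ twofold or more in the aneuploidy they leave in these cells after about three passages, with no obvious difference in growth. The impurity explanation is unproven. Keep the stocks frozen and obtain the originating laboratory's inhibitor. Split a karyotyped vial of each line between the products, grow for at least three passages, and score about 55 metaphases per culture. Euploidy preserved with the original would show that the damage depends on source, and the local product should then be rejected.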